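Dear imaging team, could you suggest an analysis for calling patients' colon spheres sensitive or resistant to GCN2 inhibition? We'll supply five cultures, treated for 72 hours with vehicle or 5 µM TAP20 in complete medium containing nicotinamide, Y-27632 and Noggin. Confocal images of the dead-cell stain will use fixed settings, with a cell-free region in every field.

Reply: Variable background is the common concern, but your cell-free regions let us subtract it. Harder to handle is that every sample is being shielded from the thing we're asked to quantify. If a response is prevented in the dish, no calculation can distinguish that from an inability to respond.

The shield here is Y-27632, so our script could print "resistant" for a sensitive patient. This supplement can suppress virtually all the core death that TAP20 otherwise produces in rich medium. The picture across labs is mixed, which is why we'd like it tested on your plates.

Please wash the formed spheres and supply both treatments with and without Y-27632. We'll first check that withdrawal alone leaves them viable and similarly compact. For core and rim separately, we'll calculate integrated density − (object area × mean background), and compare each drug arm with its own vehicle. An increase found only without Y-27632 indicates masking.

Remaining negatives need a TP53 genotype, since mutants may escape, and evidence that the drug blocks starvation-induced ATF4. Without the extra arms, we can report a negative only as "no killing detected in the presence of Y-27632; sensitivity undetermined".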